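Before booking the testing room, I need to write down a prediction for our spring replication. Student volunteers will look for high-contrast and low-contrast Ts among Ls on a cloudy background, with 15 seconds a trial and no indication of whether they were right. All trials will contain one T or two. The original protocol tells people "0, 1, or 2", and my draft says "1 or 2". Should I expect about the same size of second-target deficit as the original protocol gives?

No, I should expect a bigger one, perhaps around three times the size, with pairs found about as often.

The difference lies in the trials with one T. People who have been guaranteed a target carry on when they have seen nothing, and most miss a faint lone T only by running out of time. That is at least part of why they find more. They also make more false clicks, so a looser standard for clicking may contribute. Since the deficit is measured down from lone-target performance, I could easily mistake their improvement for a stronger impairment.

The wording is probably responsible, but cohort and project differences haven't been ruled out, and simply comparing spring with the original would leave that open. Here is what I need to do.

1. I'll randomly assign spring volunteers to the two wordings, keeping displays and everything else identical. The original wording supplies my direct replication.
2. I'll calculate each person's hit rates for lone high-contrast and lone low-contrast Ts, and multiply them to get the baseline.
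3. I'll subtract the proportion of pairs fully found to get the deficit, keeping both components in the results table.
4. I'll record false clicks and time spent on missed lone targets. Timeouts will count as the full 15 seconds, because dropping them would discard the longest searches.
5. I'll compare the groups. Longer searches on misses, a higher baseline and similar pair accuracy will mean that the estimate depends on wording. Extra hits and false clicks without longer searches will point to greater willingness to click doubtful letters.
6. I'll print both instructions word for word.

This won't identify a true baseline, since mentioning empty displays that never occur could be depressing the original one. I'll preregister a larger deficit for "1 or 2" and judge the replication on the group given the original words.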